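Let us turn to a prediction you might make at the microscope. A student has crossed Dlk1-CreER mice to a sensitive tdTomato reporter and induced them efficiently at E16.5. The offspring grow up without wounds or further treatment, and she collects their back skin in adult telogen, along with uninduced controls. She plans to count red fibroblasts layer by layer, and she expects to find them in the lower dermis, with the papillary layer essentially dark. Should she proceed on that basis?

Yes, she should. You may remember that efficient induction spoils the tidy two-layer prediction for Lrig1-CreER. That driver marks mainly arrector pili and dermal papilla when induced sparsely, but when induced efficiently it also reaches abundant sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat. Her driver, however, is Dlk1, whose label should stay in the lower dermis of adult telogen skin. So she checks her uninduced controls, divides red PDGFRα+ cells by all PDGFRα+ cells in each layer of each mouse, and reads the trace as planned.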